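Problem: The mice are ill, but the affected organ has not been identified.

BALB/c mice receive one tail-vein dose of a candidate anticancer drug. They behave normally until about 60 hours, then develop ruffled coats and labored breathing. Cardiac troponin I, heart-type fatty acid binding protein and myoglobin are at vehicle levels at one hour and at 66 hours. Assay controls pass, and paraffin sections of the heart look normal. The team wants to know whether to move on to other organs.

Bleeding at peak exposure and again at illness is customary, but the entire marker rise can fit between those samples. Leakage may take hours to start, then end before signs appear, while the heart stays damaged. Paraffin sections can miss that damage too.

1. Dose new groups and collect blood at about 24 and 48 hours, however healthy they look. This is the essential correction. Include 6–8 hours if you can.
2. Keep both main times. Troponin is back to baseline after 36 hours in some hands and clearly raised at 48 in others.
3. Bleed vehicle mice at the same times by the same technique, preferably without puncturing the heart.
4. Trust troponin most, because the other two markers also leak from skeletal muscle.
5. Put heart tissue in glutaraldehyde for electron microscopy, including tissue from mice euthanized for illness.

These times have limited support and may shift with drug and route. Verify them with a time course from 2 to 72 hours, as humane endpoints permit. For now, record only that no elevation was detected at one or 66 hours.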